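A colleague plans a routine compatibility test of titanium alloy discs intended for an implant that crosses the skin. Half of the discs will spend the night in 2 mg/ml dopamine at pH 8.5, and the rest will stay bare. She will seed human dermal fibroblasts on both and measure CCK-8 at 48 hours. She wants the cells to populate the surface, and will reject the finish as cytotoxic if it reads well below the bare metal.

The rejection rule needs changing, because a low reading at 48 hours cannot separate dying cells from slowly dividing ones. Human mesenchymal stem cells on heavily coated plastic grip harder and divide more slowly, with a signal that starts above the control and drops beneath it at 24–72 hours. That decrease also occurs with fibroblasts and on titanium alloy. Findings are not uniform across laboratories, so she should test for it on her discs.

The most useful change is to measure both signal and cell number at about 6, 24 and 72 hours. She should seed all discs together, sparsely enough to leave room for growth, and move them to fresh wells before each assay so that cells on the surrounding plastic are excluded. From each reading she subtracts that of a cell-free disc with the same finish, then divides by the bare-metal value for that time. DNA content supplies cell number, and corrected signal divided by number gives activity per cell.

If both measures end below bare metal, EdU and a dead-cell stain come next. Less EdU labeling without extra death confirms slower division. A fall in signal alone points toward interference or changed metabolism, while a fall in neither means her discs have no such deficit. To rule out assay artifacts, she should incubate the reagent and its colored product with cell-free coated discs and repeat the comparison with an ATP assay.

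She should also include a light finish, made with dopamine nearer 0.1 mg/ml or a soak nearer 30 minutes. Any heavy layer needed for anchoring should get grafted collagen, which can lift the signal, as its own group. Light finishes may hold cells less firmly, so she should compare retention after inverted centrifugation of secured discs at 900 g for 10–15 minutes.

I recommend proceeding with the light finish as lead candidate and dropping the 48-hour rejection rule.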